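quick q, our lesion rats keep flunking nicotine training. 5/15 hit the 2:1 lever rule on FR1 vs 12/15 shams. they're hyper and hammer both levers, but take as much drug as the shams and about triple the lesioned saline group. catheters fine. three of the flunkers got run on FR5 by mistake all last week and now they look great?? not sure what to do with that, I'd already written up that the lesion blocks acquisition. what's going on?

Your lesion rats are probably acquiring, and the 2:1 rule on FR1 is missing it, so I'd pull "blocks acquisition." Matching the shams' intake and tripling the lesioned saline group's suggests nicotine is reinforcing. Hyperactivity adds presses to both levers and squashes the ratio: 30 versus 10 passes, but 60 versus 40 fails with the same difference.

On FR1, stray presses also earn plenty of drug. FR5 makes accuracy pay, which could explain your three, though they also had an extra week of training.

Here's what I'd do:

- Move everyone, including shams and saline rats, through FR2 for about three days and then FR5 for five to seven. Active pressing that rises to defend intake while inactive pressing lags would confirm reinforcement.
- Decide now to count flunkers in either group as late acquirers if their low-ratio infusions exceed the upper 95% confidence limit of their own saline group's mean and they reach 2:1 over the last three FR5 sessions. Don't reapply the intake cutoff there, since intake falls with price. Score saline rats too, to gauge false positives.
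- Reanalyze all rats using infusions and both lever counts, testing lesion by drug by lever. Report acquisition after FR1, after FR2 and with late acquirers (labeled post hoc), and present the three separately as a protocol deviation.
- If both levers stay high, nicotine may be driving activity, or the lesion may impair discrimination. Try saline substitution with cues unchanged, then a lever reversal.

Check timeout presses too, since a pile of them suggests perseveration. For now, you can write that the lesion increased nonspecific responding and reduced FR1 lever selectivity without reducing nicotine intake. If the gap closes, that suggests delayed discrimination.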